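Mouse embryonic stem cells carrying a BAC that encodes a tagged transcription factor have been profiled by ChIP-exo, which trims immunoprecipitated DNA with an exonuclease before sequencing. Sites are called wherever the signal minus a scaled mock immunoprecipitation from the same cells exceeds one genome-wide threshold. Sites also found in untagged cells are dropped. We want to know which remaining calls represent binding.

Let d be the background difference between signal and mock at normal copy number. Reads from k added BAC copies align to the two native copies, so both libraries should scale by c = (2 + k)/2, giving cd. For threshold T, background with T/c < d < T passes in tagged replicates but never appears in untagged cells.

This model is untested, but it applies along the entire clone, so check for crowding there. Exclude that whole interval, derive the motif elsewhere, and restore only independently supported sites, such as distinct summits with strong, locally uncommon matches.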